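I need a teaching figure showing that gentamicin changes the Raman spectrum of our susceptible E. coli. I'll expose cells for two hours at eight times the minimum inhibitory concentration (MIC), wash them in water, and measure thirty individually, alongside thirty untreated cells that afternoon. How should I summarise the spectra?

Most people would worry about fluorescence from the broth, but your wash deals with that.

Any summary merges individuals, and can erase their responses if they oppose each other. A receptor that stimulates and inhibits production of one messenger can appear silent for that reason. Near the MIC, gentamicin does something comparable: cells shift both ways or not at all, so you need to classify control-subtracted cells nonlinearly and count votes.

That disappearance requires the opposing groups to be roughly balanced, however, and dose changes the proportions. At eight times the MIC, gentamicin leaves a clear mean signal in susceptible E. coli.

Ordinary averaging will do. Correct the backgrounds, normalise over 650–1750 cm⁻¹, and plot each group's mean with its spread, adding the treated-minus-control difference underneath.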